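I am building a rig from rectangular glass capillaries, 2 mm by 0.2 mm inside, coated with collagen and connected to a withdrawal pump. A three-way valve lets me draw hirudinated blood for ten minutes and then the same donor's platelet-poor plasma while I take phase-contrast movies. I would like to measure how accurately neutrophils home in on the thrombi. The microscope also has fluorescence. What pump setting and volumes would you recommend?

Upstream crawling by neutrophils is sustained while whole blood passes over thrombi that are still growing. Your valve switch would end the platelet supply just as measurement begins. Buffer washout leaves healthy cells slower and without direction, and you should not assume that plasma avoids this. The separate roles of platelets, red cells and plasma remain unsettled.

Leave the valve on blood for the whole run and image by fluorescence, with 2 µg/mL Hoechst and 1 µM DiOC6 in the reservoir. Aim for 100 s⁻¹ at the wall. Your withdrawal rate is 100 × 2 × 0.2²/6 µL per second, which is 80 µL/min. Provide 2.4 mL per capillary, plus enough to fill the valve and tubing.

Capture minutes ten through thirty, tracing thrombus borders repeatedly as they expand. Set rolling cells aside. Score homing from step directions and from distances to the nearest border, using equally many randomly placed tracks of matched length and speed as the distance baseline. If plasma still interests you, test it in a second capillary against this condition.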